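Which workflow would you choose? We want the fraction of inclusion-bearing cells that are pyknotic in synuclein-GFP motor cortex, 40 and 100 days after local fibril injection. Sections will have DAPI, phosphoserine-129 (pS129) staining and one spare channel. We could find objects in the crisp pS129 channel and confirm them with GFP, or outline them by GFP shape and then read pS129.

Your options differ in whether a stain controls entry to the count. If the worst-affected cells stain poorly, they are excluded and damage looks mild. Microglia developing without the actin regulator Arp2/3 offer a warning: some lose much of their identifying CD11b, for unproven reasons, and risk being gated out.

In your mice, a few inclusions lack pS129, also without explanation, and often accompany pyknotic nuclei. The first workflow would therefore undercount death.

Take the second. Outline intense, compact or flame-shaped GFP, thresholded against unseeded transgenics, before viewing pS129, and keep the negatives. Alternate GFAP and NeuN in your spare channel and report the types separately, because by day 100 most inclusions may sit in astrocytes, which survive far longer than affected neurons.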